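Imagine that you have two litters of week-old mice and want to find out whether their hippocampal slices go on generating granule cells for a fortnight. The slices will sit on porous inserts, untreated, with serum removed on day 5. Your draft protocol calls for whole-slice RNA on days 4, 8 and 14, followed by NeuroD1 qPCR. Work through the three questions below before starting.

Whole-slice NeuroD1 mRNA stays roughly steady in such cultures, even though new granule cell production drops by about ninety percent in one week.

**1. What would the draft protocol lead you to conclude?**

You would wrongly conclude that neurogenesis was preserved. Cultured granule cells might keep NeuroD1 switched on, or mature neurons might normally carry enough to mask progenitor loss. Both ideas are unconfirmed, and the second would put fresh-tissue measurements at risk too.

**2. How should you rewrite it?**

Measure doublecortin (DCX), and take freshly cut slices as day 0, since much of the fall is over by day 4. Collect replicate pools of four to six slices then and around days 3, 7 and 15. Normalize to S12 and express everything relative to day 0.

**3. If DCX fell to a quarter, would a quarter of neurogenesis remain?**

No. DCX understates the loss, and some of its fall could be normal maturation. Report a decline, compare fresh age-matched tissue before attributing it to culture, and count newborn cells when you need its size.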